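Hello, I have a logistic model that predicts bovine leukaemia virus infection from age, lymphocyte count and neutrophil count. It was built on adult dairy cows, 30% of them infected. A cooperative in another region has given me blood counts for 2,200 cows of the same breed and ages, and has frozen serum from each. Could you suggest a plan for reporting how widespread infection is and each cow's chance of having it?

Start with the freezer. Run the confirmatory antibody test on about 400 randomly chosen sera, which gives prevalence π within roughly five percentage points. Multiply each cow's predicted odds by [π/(1 − π)]/(0.30/0.70), then report odds/(1 + odds).

The counts alone cannot be trusted to supply π. Expectation-maximisation can turn small herd or instrument differences into large prevalence errors, while averaged predictions drift towards your original 30%. This advice rests on human dengue data, so check the corrected risks against serology in cows you have held aside.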